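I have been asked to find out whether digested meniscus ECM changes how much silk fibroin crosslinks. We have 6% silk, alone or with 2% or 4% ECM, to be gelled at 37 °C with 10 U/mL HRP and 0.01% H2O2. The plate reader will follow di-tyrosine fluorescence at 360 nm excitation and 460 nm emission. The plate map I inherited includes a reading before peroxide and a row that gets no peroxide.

The ECM is itself fluorescent, and it will be sitting in HRP and peroxide together. Its background can then fall for about ten minutes, and fall further with more peroxide. Neither planned control experiences that reaction, and the bright silk could hide the loss in my blends.

I will add 2% and 4% ECM-only wells with both reagents, plus wells without HRP for drift. I will read before peroxide, just after, and at least every five minutes. F(0) is the pre-peroxide reading, or the next one if dilution matters.

Silk and blends get F(t) − F(0), giving S(t) and B(t). For each ECM concentration, I will find the averaged trace's lowest point, tmin, and calculate E(t) = F(t) − F(tmin) from there onward. Then I can plot B(t) against S(t) + E(t), without assuming they match.

I will report the drop, D = F(0) − F(tmin), separately. If adding D to a blend's plateau changes my answer, the difference is unresolved. Evidence for the dip is limited, so if my ECM shows none, ordinary subtraction will do.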